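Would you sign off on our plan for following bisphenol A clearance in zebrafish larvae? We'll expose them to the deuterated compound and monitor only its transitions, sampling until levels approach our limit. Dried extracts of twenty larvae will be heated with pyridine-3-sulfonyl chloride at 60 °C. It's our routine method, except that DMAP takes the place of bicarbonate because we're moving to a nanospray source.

Background from laboratory plastics is the usual headache, but it won't carry your deuterium label. I'd hold off for another reason, which is that a method stops being routine when the component promoting its reaction changes. Such components aren't interchangeable across reactions, and a poorer one quietly shrinks every peak.

Estradiol shows the risk. With your reagent, DMAP produces only about two-fifths as much derivative as carbonate buffer, perhaps because it's less effective at removing the phenolic proton. The evidence is slim and bisphenol A may differ, but it has two phenols to derivatize, so I suspect a loss. That would cost you the late time points and could conceal a slow phase of clearance.

I'd start with quinuclidine in acetonitrile, which gives estradiol yields equal to the buffer's. Don't be reassured by DMAP's success with an activated aryl fluoride, because that doesn't transfer between reagents. Provide enough free base for all the HCl released. Before exposing larvae, derivatize identical spiked extracts with quinuclidine, DMAP and buffer, desalt them all the same way, and compare absolute areas of the doubly derivatized product. Go ahead with quinuclidine if it comes close to 100% of the buffer value.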